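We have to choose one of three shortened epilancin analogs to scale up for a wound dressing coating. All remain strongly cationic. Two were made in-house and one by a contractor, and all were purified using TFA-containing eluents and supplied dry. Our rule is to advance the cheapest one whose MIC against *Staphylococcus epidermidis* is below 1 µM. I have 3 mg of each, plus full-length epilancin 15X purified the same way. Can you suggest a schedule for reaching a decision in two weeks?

Spend the first week replacing trifluoroacetate with chloride. If you simply dissolve these powders, a good candidate could miss your cutoff. The counterion survives drying and can make epilancins appear much less active at concentrations that leave bacteria themselves unaffected. Allowing for its weight will not fix that.

On Monday, keep back a small sample of each peptide, including the parent, and dissolve the remainder in 2 mM HCl at roughly 3 mL per mg. Snap-freeze and lyophilize overnight to dryness. Repeat on Tuesday and Wednesday, treating three rounds as the minimum and handling all four alike. Then prepare stocks in sterile water and quantify them afresh. Use mass spectrometry to confirm that they are intact, and ion chromatography or fluorine NMR to confirm that the trifluoroacetate is gone.

In the second week, run replicate twofold MIC series and apply your rule to the chloride salts. Include the retained samples at the same molar concentrations, since the benefit is reported for 15X and its size in shortened analogs is unknown. Don't let a single dilution step decide the winner.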